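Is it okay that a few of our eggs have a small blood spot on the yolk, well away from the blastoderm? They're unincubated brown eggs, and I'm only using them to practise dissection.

Yes, those eggs are fine for dissection practice. A blood spot comes from a small vessel breaking in the hen's ovary around the time the yolk is released. It isn't a sign of infection or embryo development, and it's more common in brown eggs. As yours are well away from the blastoderm, they shouldn't get in the way.

Just work around the spot and avoid pulling on it, since it may be stuck to the vitelline membrane and a tear will let yolk flood your field. If any blood comes along with the sample, rinse it off in PBS. I'd only discard an egg if it smelled off, had a cracked shell, or had discoloured or bloody white throughout.

A few things make the practice go more smoothly:

- Use the freshest eggs you can, ideally under a week old, because the membrane weakens with storage. Resting them on their sides for a few hours helps bring the blastoderm to the top.
- Check whether they are fertile. A fertile blastoderm is a disc about 3 to 4 mm across with a clearer centre and a whiter rim, while an infertile egg has a smaller, dense, irregular spot. Infertile eggs will do for learning the cuts, but won't give you an intact cell sheet.
- Clear the thick albumen from over the disc by drawing it away gently with a folded tissue. Leftover albumen is the usual reason a filter paper ring won't grip.
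- Centre the ring over the disc, let it stick for a few seconds, cut around the outside and lift it away at a shallow angle. Rinse off the yolk gently in PBS, keeping the sample submerged.

Put the dish on a black background and light it from the side, which makes the translucent centre much easier to see. Once you can lift several discs intact in a row, you're ready for the eggs that matter.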